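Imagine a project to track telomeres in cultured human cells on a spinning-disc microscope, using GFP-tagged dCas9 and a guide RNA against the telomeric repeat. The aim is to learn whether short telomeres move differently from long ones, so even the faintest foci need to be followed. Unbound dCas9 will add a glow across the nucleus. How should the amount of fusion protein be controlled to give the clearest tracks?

Start with stable dCas9-GFP from a weak promoter, and accept a degron only after comparing spots at equal background. The reasoning runs as follows.

1. An image of a focus contains light from bound protein and from the diffuse pool around it. Call the photons from bound protein S and the background photons in the same area B. Ignoring camera noise, the signal-to-noise ratio is roughly S/√(S + B).

2. Lowering B therefore helps only if enough of S is retained. Between two constructs with the same B, the one with the larger S wins.

3. Knowing B does not tell you S. In budding yeast with a LacO array, N-terminally tagged GFP-LacI bearing the CLN2 degron gives about one-fifteenth the spot brightness of stable GFP-LacI from the weak REV1 promoter, although their backgrounds are about the same.

4. By the formula, a 15-fold loss of S at fixed B costs about fourfold in signal-to-noise for bright foci, and approaches 15-fold where background dominates. Faint foci suffer most, so such a loss would preferentially remove short telomeres from the analysis.

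5. Whether a degron does this to dCas9 in human cells remains an open question. The yeast behaviour is a reason to try reduced synthesis first and to measure S directly.

To make that measurement, prepare a few independent lines with weakly expressed stable protein and, if a degron is still attractive, a few with the degron fusion. Use the same parental cells, guide RNA, GFP position, laser power and exposure. Measure nuclear background away from foci and nucleoli, and select cells from both sets that match at the low level intended for tracking. Subtract local background from each focus and compare the intensities, noting how many foci are detectable per nucleus.

If the two versions look alike, use whichever is convenient. If the stable protein gives clearly brighter foci, or you build only one version, track the telomeres with stable dCas9-GFP from the weak promoter.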